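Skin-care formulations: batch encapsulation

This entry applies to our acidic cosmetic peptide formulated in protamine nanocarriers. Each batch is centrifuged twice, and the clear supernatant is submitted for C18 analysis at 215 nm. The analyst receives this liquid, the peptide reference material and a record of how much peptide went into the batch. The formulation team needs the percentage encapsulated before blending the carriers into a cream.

Plain-water standards could make a good batch look underloaded. Without protamine, peptide can be held back until the next injection, and stronger elution may not release it.

1. Supplement standards and separated supernatants alike with 75 µg/mL protamine, so that both have enough to limit losses. Adding it before separation could alter binding.
2. Check for haze and coelution, since either invalidates the assay.
3. Follow the strongest supplemented standard with a protamine-only blank, because this dose has support from only one system. If appreciable peptide appears, increase the dose everywhere and retest.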